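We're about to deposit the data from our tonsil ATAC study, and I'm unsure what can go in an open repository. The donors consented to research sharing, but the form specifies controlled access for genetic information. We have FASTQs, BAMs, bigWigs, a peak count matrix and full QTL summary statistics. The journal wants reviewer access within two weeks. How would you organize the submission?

I'd split it into two linked deposits, with FASTQs, BAMs and any genotypes under controlled access in EGA or dbGaP, and the processed data without genetic information in GEO or Zenodo. ATAC reads carry enough variants to identify donors. dbGaP is the usual choice for NIH-funded work, and EGA otherwise.

Peak coordinates, the count matrix and coverage bigWigs can usually be open, provided your ethics board or data governance office agrees that this fits the consent. Use fresh sample codes, keep donor metadata coarse and leave out allele-specific counts. If they consider donor-level signal too revealing, release pooled tracks and move the individual tracks and matrix to the controlled deposit.

The full QTL statistics are the judgment call. They're often shared openly, but can reveal whether someone participated, especially in a small cohort. Given your consent wording, I'd keep them controlled unless you get written approval, and ask to publish a table of lead associations without allele frequencies.

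Send the consent form and proposed file split to your institution today, and start the archive registration at the same time. Signatures are often the slow part: dbGaP needs an Institutional Certification, while EGA needs a data access committee and access policy. Meanwhile, prepare checksums and one sample manifest, then submit the processed files this week. Tell GEO that the raw reads are going to a controlled archive for privacy reasons, and get a private reviewer token. Treat anything behind that token as though it were public.

Controlled access may well take longer than two weeks, and generally can't be granted anonymously, so tell the editor now. Offer the token, analysis code and the controlled accession or evidence of submission, which journals commonly accept. If a reviewer needs the reads, have the editor arrange it through your data access process.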